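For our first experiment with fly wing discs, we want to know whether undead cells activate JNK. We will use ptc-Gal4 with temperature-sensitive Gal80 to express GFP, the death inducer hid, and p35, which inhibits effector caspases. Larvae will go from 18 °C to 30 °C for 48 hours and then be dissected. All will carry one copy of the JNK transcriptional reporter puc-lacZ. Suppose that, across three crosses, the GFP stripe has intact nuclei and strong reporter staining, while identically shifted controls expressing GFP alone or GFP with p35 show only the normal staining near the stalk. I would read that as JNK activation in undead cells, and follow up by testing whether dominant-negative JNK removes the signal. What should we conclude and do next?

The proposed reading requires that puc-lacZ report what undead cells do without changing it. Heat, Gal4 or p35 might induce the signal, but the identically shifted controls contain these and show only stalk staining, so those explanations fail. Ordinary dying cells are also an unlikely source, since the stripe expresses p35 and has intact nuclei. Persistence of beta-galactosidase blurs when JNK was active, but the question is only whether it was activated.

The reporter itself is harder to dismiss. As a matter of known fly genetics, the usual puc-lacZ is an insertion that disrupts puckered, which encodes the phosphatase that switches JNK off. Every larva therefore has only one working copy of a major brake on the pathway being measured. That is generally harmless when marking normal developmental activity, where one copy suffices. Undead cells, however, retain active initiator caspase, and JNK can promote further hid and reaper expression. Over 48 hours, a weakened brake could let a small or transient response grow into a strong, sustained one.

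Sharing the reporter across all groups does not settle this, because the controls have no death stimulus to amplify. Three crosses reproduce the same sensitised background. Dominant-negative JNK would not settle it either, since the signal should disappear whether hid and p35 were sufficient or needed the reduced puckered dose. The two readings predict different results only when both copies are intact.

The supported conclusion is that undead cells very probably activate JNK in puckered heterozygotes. That is enough for the question being asked, which concerns whether activation occurs and leaves its magnitude open. Amplification requires a JNK response to amplify, so even the sensitised account has undead cells engaging the pathway. The damaging alternative would be an insertion that produces a stripe without any death stimulus, and the two controls exclude it, since both carry the insertion and stain only near the stalk. Puckered dosage therefore belongs in the description of the genotype and does not call for a repeat.

The 48 hours of induction are also appropriate for these cells. Cells completing apoptosis might lose the reporter or be cleared over that time, but p35 prevents execution. The GFP stripe retains intact nuclei and stains strongly in three crosses, so the cells have evidently persisted and remained able to report.

The result should be read as JNK reporter activation in undead cells, and the dominant-negative test should go ahead as proposed, with the same reporter and temperature shift. A neutral UAS transgene in the comparison genotype will keep the demand on Gal4 equal. The expected outcome is a marked loss of staining within a surviving GFP stripe, which would show that the signal depends on JNK.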